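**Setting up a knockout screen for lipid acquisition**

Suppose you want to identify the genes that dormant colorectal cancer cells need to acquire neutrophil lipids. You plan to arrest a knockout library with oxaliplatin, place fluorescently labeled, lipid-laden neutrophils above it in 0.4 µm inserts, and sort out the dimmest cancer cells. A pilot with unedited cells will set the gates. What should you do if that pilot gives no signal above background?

**Likely problem:** The format may be hiding transfer. These recipients can become fluorescent in neutrophil conditioned medium without any detectable labeling across a 0.4 µm insert. This has been seen only qualitatively, in this combination of cells, and has no proven explanation. A dark pilot therefore establishes neither absent uptake nor a need for contact.

**First check:** Collect medium from labeled, washed neutrophils and apply it unfiltered to unedited dormant cells. Test the final wash and probe-only medium in parallel, and measure neutrophil viability.

**If the wash labels cells:** Improve washing before anything else. Even a clean wash leaves later dye leakage possible.

**If donor medium labels cells:** Compare equal volumes of one batch, unfiltered and passed through the insert's membrane material at 0.4 µm, for equal times. Filter probe-only medium too, to detect adsorption or aggregates. Larger-pore inserts are worth trying, although they may not help.

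**Before screening:** Verify transfer with isotope-labeled fatty acid, or you risk selecting genes for taking up leaked dye. Do not substitute regrowth, which may occur across an insert anyway. Commit the library only to a format that gives verified transfer in unedited cells.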